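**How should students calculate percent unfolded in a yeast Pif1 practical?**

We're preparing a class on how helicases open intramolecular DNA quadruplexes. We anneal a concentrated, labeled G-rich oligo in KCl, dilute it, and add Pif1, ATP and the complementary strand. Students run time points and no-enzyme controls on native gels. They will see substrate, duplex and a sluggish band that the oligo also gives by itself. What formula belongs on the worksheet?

**Best answer:** That sluggish band appears without protein after concentrated annealing in potassium, which suggests intermolecular quadruplex. It could provide all the duplex while your intended substrate stays folded. Add a lithium-annealed lane to see whether it fades.

Have students divide every band by its lane's total signal and graph each fraction. The worksheet formula is 100 × [1 − m(t)/m(0)], with m the intramolecular fraction. Evidence for selective unfolding is slim and comes from RNA, so Pif1 may well open both forms. Students can check by asking whether m falls further with enzyme than without across replicates.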